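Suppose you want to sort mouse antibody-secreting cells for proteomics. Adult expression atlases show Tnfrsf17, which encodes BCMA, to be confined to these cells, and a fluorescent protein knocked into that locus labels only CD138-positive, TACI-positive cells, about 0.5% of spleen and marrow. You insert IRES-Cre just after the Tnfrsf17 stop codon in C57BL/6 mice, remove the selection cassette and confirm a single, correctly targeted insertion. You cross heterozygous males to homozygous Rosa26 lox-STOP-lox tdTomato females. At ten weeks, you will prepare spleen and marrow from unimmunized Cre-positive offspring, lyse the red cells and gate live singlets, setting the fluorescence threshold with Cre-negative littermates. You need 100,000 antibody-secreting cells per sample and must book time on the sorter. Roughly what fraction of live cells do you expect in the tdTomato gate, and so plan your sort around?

The knock-in fluorescent protein tells me which cells express Tnfrsf17 now. My tdTomato reporter records something broader, because excision of the STOP cassette is permanent and inherited. A cell will be red if it or any ancestor ever made enough Cre, so I can borrow the 0.5% figure only if the locus stays quiet all the way from fertilization to the antibody-secreting cell.

The construct gives me little concern. A single targeted insertion excludes random position effects, and the selection cassette is no longer there to disturb expression. Recombination in the father's germline cannot deliver an already activated reporter, since that allele comes from the mother. Autofluorescence and Cre-independent leak are covered by the Cre-negative littermates.

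But what do I know about the ancestors of these cells? Adult atlases omit the embryo, and a fluorescent protein made briefly during development would have vanished long before adulthood. Genes with narrow adult expression can be transiently active in early embryos, and the Rosa26 reporter needs very little Cre. One pulse before the blood lineage separates could label much or all of the spleen and marrow. The littermates would still be dark and my positive gate would look clean, yet I would collect mostly ordinary lymphocytes and myeloid cells. I would reach 100,000 events quickly and analyze the wrong proteome.

I cannot tell from these facts whether that pulse occurs, so a specific line remains quite possible. A drop of blood taken before booking would settle the main question, since red T cells and granulocytes would reveal broad recombination. Either way, the cells I want remain about 0.5% of the sample, so I need 20 million live cells before losses and perhaps 40 million in practice.

Until I see that blood, I will plan for a tdTomato gate far above 0.5%, potentially approaching 100%. I will identify the antibody-secreting cells by CD138 and TACI staining, and book about two hours per sample at 5,000 to 10,000 events per second.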